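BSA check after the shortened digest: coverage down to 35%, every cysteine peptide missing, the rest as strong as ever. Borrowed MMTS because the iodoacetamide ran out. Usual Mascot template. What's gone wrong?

Your Mascot template is almost certainly looking for the wrong cysteine modification. MMTS adds methylthio (+45.988 Da), whereas the usual template will have carbamidomethyl (+57.021 Da) fixed, so every cysteine peptide is 11.034 Da lighter per cysteine than expected. BSA has 35 cysteines, which explains the large loss of coverage, and the strong remaining peptides suggest the shorter digest worked.

Search the same file again with Carbamidomethyl (C) removed and Methylthio (C) fixed. Coverage should return to about normal without another injection. Compare missed cleavages with your usual BSA run before adopting the shorter digest.

If the peptides are still missing, make Methylthio (C) variable, with no fixed cysteine modification. MMTS labelling is reversible, so leftover DTT or TCEP, or any added later, can leave free cysteines that then form disulfides. If you find unmodified cysteines or still nothing, repeat with 5 mM TCEP followed by 15 to 20 mM fresh MMTS for 15 minutes at room temperature, and add no reductant afterwards.

Save the MMTS settings as a separate template so the mismatch doesn't happen in reverse when the iodoacetamide arrives.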